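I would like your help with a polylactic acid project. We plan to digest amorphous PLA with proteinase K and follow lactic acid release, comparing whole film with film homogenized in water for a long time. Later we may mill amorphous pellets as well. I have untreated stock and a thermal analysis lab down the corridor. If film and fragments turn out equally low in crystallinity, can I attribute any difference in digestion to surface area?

Equal crystallinity would not be enough for that conclusion. In amorphous PET film, prolonged wet homogenization reduces the mobile amorphous fraction and increases the rigid amorphous fraction while crystallinity stays about the same. That behavior is known for PET and may not carry over to PLA, so measure both fractions in your own material.

1. Reserve some whole film, and dry a portion of the fragments without heating them.
2. Ask the thermal lab for differential scanning calorimetry on both, with a heat-capacity calibration. Insist on the first heating, starting well below the glass transition. Once the sample has melted, the evidence of grinding is gone.
3. Have them report the glass-transition step height, ΔCp, per gram. This is the key reading, since it counts only mobile material. Also obtain the melting and cold-crystallization enthalpies, ΔHm and ΔHcc, per gram.
4. Look up the melting enthalpy of fully crystalline PLA, ΔH°, and the step for fully amorphous PLA, ΔCp°. The values of 140 J/g and 0.405 J/(g·K) belong to PET and should not be borrowed.
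5. Work out crystallinity as (ΔHm − |ΔHcc|)/ΔH° and the mobile fraction as ΔCp/ΔCp°. The rigid fraction is one minus their sum.
6. Set the results for fragments and film side by side. A shorter step with no change in crystallinity means that some mobile polymer has become rigid.

As for pellets, freezing in liquid nitrogen before milling is the recommended preparation for amorphous PET. It is worth trying with PLA. Check it by milling one lot in a single mill with and without freezing, measuring the fractions, and comparing lactic acid release from equal masses in parallel before it flattens out.

Proceed with the digestion, and if the fractions have moved, present it as a comparison of substrates that differ in both size and physical state.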